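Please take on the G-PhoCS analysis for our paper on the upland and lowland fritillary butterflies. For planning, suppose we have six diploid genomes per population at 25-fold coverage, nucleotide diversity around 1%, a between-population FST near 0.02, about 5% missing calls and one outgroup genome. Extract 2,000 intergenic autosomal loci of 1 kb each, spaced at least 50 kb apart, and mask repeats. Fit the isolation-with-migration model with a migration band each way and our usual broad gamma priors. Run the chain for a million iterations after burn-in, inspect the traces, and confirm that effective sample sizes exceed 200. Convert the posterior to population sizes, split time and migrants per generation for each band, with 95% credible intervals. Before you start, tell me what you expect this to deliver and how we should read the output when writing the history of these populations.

An FST of 0.02 is the number that shapes my expectations. With diversity at 1%, net divergence is about 0.02%, or 0.2 differences per locus against roughly ten between any two copies within a population. I could get that from a split about 0.04N generations ago with no subsequent contact. I could also get it from a much older split with around six migrants per generation each way. Those are very different histories for these butterflies.

Data quality worries me little. Coverage of 25-fold supports good genotypes, 5% missingness is tolerable, and 50 kb spacing should make the loci effectively independent. Recombination within loci may bias the estimates somewhat, but removing it would leave the main difficulty intact. Under either history, most lineages mix between populations before they coalesce, and few mutations mark the recent period in which the histories differ.

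I therefore expect a reasonably firm overall population size, shakier sizes for the two descendants, and probably a ridge along which split time trades against migration. The gamma priors could then determine where the chain settles, producing tidy intervals and migration apparently above zero. Good traces and effective sample sizes above 200 would look the same whether the data or the priors were responsible. I cannot be certain that 2,000 loci will fail to resolve this, but a single fit would not tell us.

I will run the analysis as specified, then repeat it with the prior means for migration and split time each shifted tenfold up and down. Only estimates that hold steady should enter our history as findings. If they follow the priors, as I expect, we should write that the populations are weakly differentiated, consistent with either recent separation or substantial continuing exchange, and claim no date, direction of migration or divergence with gene flow.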